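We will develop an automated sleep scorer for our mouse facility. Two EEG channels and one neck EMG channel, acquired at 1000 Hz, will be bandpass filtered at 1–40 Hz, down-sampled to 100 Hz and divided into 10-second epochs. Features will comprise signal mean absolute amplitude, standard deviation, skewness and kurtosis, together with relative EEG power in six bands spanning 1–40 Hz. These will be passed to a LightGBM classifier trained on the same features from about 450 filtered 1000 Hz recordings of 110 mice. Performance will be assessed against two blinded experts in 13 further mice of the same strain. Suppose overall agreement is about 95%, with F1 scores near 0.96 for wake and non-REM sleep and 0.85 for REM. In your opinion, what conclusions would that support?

The classifier is trained on 1000 Hz recordings but will score data at 100 Hz, which raises the question of whether its features mean the same thing at both rates. Here they should. Both sets are filtered to 1–40 Hz, and sampling at 100 Hz represents frequencies up to 50 Hz, so essentially nothing in the retained band is lost. Each epoch still contains 1,000 samples per channel. Mean absolute amplitude, standard deviation, skewness and kurtosis describe the amplitude distribution and should change very little, while relative power covers the same frequency bands. Moreover, the expert comparison tests the finished pipeline, so any cost of down-sampling is already included in the reported performance.

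The results would support the conclusion that the scorer generalises to new mice of this strain under your recording conditions. Thirteen independent animals and two blinded experts make a reasonable validation, and 95% agreement is about what experienced human scorers typically achieve with each other. F1 scores near 0.96 indicate very reliable identification of wake and non-REM sleep. The REM score of 0.85 is good, and a lower value is expected for a state that occupies a small share of the day and has proportionally more transition epochs.

On those figures, the scorer would be suitable for routine sleep staging of this strain in your facility at 100 Hz, with REM estimates somewhat less precise than those for the other two states.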